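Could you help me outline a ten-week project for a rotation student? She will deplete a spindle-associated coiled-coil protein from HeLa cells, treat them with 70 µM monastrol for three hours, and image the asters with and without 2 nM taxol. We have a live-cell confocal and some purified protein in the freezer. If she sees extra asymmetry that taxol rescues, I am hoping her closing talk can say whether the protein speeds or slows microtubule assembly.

Make "this protein takes part in spindle dynamics" her first goal. Rescued asymmetry is commonly read as a missing inhibitor, but HeLa cells also develop it without DRG1, a promoter of assembly. Tell her that results vary by lab, and have her test the faster-growth reading by measuring EB3 comets in depleted and control mitoses side by side. Spend the remaining weeks on tubulin polymerisation with your frozen protein and on spindle regrowth after chilling. Her talk should claim a direction if those two agree, and involvement if they do not.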